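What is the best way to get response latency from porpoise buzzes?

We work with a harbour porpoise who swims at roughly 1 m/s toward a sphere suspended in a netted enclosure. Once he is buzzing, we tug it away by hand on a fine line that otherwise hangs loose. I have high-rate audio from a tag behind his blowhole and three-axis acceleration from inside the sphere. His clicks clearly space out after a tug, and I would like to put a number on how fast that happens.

Put time zero where the sphere's range reverses in his own echo recording. Your loose line first draws tight and rotates the sphere, which triggers the accelerometer with hardly any effect on the echo. The sensor can lead the reversal by about 100 ms. Since the response takes about that long too, starting from the sensor would roughly double your figure.

1. Bandpass the audio at 100–250 kHz, take the Hilbert envelope, and cut out a segment after every click. Display each in decibels as a column at its click time, one inter-click interval wide, using range = sound speed × echo delay / 2.

2. In this echogram, look for a sharp V, which appears when the sphere outruns him. Drop trials with gradual or obscured turns, and tug briskly in future sessions.

3. Mark the apex by hand. You can get within about 10 ms, and being one click off costs only about 2.5 ms.

4. Quantify each tug by removing gravity and computing root-mean-square acceleration for the 500 ms after the first transient. Stronger tugs tend to bring large responses earlier, so say that your result applies to fast escapes. Avoid integrating acceleration to recover timing, because tilt mixes gravity into it.

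5. In 50 ms bins within 500 ms of the apex, calculate the proportion of inter-click interval changes that are positive. Latency is the first bin after zero that beats chance. For chance, make 1,000 random trial pairings, imposing one trial's delay from buzz start to apex on its partner's buzz.

6. Measure your own sensor's lead instead of subtracting 100 ms. We only infer that he misses this motion, so verify that echo strength and slope barely change during it. Thick lines or asymmetric targets could give earlier cues.

7. Remember that the apex comes once the sphere matches his speed, so it can understate latency. With rounded turns, or responses at or before zero, report timing from the first slope change as well. For targets that never outrun him, use the first abrupt slope change.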